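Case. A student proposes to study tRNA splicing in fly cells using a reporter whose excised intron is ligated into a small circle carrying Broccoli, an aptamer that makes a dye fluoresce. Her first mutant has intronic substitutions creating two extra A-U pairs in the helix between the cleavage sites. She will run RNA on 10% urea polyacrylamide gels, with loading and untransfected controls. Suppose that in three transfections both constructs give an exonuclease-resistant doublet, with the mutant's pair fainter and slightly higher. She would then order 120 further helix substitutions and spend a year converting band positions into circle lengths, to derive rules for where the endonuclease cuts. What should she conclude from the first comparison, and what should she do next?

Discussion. It is tempting to read the higher bands as longer circles, produced because a longer helix moved the cuts. That is mechanistically reasonable, since the endonuclease recognises structure. But it treats band position as a measure of length, which she has not established for these molecules.

Suppose the cuts have not moved. Substitutions would then give circles of identical length and different sequence. Could those run differently? A small closed RNA cannot unfold as freely as a linear one, and a stable aptamer stem can retain structure in urea. A few changed bases could alter that folding and shift the bands. As a matter of general knowledge, circles also migrate anomalously in polyacrylamide, so a linear ladder would not settle it.

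Her own gel gives reason to take this seriously, because the unmutated reporter already produces two bands. Either it makes two products, or one product adopts two forms. Linear precursors are an unlikely explanation given the exonuclease resistance, and the untransfected control addresses cellular background. Three transfections argue against a stray gel artefact, but a folding difference would repeat just as faithfully as a length difference.

The faintness does not decide matters either. Less cleavage, poorer ligation, faster decay or weaker Broccoli folding could each reduce the signal. I find altered shape at least as plausible as altered length, and would not bet heavily on either. Across 120 substitutions, the risk is a year spent deriving rules of RNA migration and mistaking them for rules of cleavage.

She should conclude only that the mutant still appears to form circles, with lower signal and altered mobility. Before ordering anything, she should excise all four bands, reverse transcribe around the circles, and sequence multiple copies from each to read their junctions and full lengths. If the junctions move and the lengths explain the bands, the larger series is justified, with junction sequencing as its readout. If the lengths are identical, the shift says nothing about a changed cut site, and she should drop the conversion plan.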